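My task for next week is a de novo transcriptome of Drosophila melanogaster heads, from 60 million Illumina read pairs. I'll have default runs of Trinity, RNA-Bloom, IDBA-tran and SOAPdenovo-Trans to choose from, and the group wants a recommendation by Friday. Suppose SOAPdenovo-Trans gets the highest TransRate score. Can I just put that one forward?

I can't yet. In model animals like flies, TransRate likes lean assemblies even with genes in pieces, while RSEM-EVAL likes complete ones even with many duplicates. On average they nearly reverse each other, so my winner could just reflect my score. Not every lab sees this, so I'll check by running both with matching reads and length cutoffs. If SOAPdenovo-Trans sinks under RSEM-EVAL, I'll count genes recovered nearly whole on one contig with rnaQUAST and compare duplicated BUSCOs separately. Those counts will then determine Friday's recommendation.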